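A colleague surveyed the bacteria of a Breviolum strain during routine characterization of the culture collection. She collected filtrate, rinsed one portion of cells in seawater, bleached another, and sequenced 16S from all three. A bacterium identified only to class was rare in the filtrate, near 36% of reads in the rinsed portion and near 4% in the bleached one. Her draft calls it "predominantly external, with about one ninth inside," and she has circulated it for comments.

A steep loss of reads after bleaching can occur whether a bacterium lives on an alga or replicates within it. An internal resident may have a more abundant stage outside the cell, and hypochlorite may also damage DNA inside the host. The draft's conclusion therefore does not follow. Nor does "one ninth," since a ratio of read shares is not a count of bacteria inside.

The comparison with filtrate does support association. I suggest: "The taxon was closely associated, forming about 36% of reads in rinsed cells and 4% in bleached cells. Its location is unresolved, as depletion is compatible with surface attachment, intracellular growth with an extracellular stage, or loss of internal DNA during treatment."

To go further, she should check phylogenetically whether it belongs to an obligately intracellular lineage, and screen for alternative hosts by 18S sequencing. Location itself requires taxon-specific fluorescence in situ hybridization, an antisense control and orthogonal confocal views of many cells. Little is known about how often bleaching hides endosymbionts, so the images could go either way.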